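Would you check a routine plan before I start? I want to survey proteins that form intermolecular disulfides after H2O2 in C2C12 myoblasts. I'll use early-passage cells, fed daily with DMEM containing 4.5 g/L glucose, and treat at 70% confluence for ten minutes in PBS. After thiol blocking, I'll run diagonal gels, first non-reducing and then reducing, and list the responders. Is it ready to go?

Your survey samples cells with just one upbringing, and will be read as showing what their proteins can do. But material arrives at an assay already adjusted to its recent surroundings. Wheat breeders meet this when they freeze leaves to rank hardiness. The same test predicts survival better with late-winter leaves than with freshly hardened ones, possibly because weeks of frost alter the membranes.

Your cells' season is one of constant sugar. That probably keeps NADPH plentiful and disulfides short-lived. In HEK293T cells, p53 forms almost no complexes after a peroxide bolus in high glucose, but forms them well after low-glucose culture. The evidence is slim and may not extend to myoblasts, but I suspect your list would be too short. Peroxiredoxin spots wouldn't reassure me, because they appear in high glucose anyway.

I'd add one comparison first. Grow part of the stock in 1 g/L glucose and give it peroxide in that medium, since PBS during exposure alone doesn't recover p53 complexes. Try overnight and several days of adaptation, and run untreated cells from both media to identify oxidation from glucose limitation itself. If your usual medium conceals responders, extra peroxide-dependent spots should appear below the diagonal. In that case, run the survey in low glucose.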